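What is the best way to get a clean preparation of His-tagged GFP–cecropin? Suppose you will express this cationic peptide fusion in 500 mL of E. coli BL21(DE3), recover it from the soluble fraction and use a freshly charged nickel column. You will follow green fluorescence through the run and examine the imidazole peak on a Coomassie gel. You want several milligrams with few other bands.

Direct loading can send soluble fusion into the flow-through and wash, leaving mainly host proteins in the peak. Prevent this by adding one part 2% sarkosyl to nine parts lysate before centrifuging. Rock for 15–18 hours at room temperature. Clarify, bind, wash and elute with up to 500 mM imidazole containing 0.2% sarkosyl.

For GFP fusions, expect about twice the purity or better, with higher yield, though the reason remains uncertain. GFP stays fluorescent, but that does not show that the peptide works. Use the overnight treatment, dialyze, and test antimicrobial activity before using the batch.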